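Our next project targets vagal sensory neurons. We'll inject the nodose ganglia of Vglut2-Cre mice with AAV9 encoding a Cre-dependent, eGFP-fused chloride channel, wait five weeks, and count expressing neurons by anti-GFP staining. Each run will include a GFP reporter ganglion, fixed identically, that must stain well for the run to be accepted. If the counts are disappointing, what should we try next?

A bad antibody is the usual suspect, but your reporter ganglion will exclude that in any accepted run.

What it won't tell you is whether your own cells contain enough target. A working stain can still fail to separate cells when the protein is sparse, leaving true expressers among the negatives. This is a problem for tagged GluCl in dorsal root ganglia after intrathecal delivery, probably because channel fusions accumulate less than soluble GFP. With your channel and route it's only a suspicion, but it could lead you to abandon an injection that works.

Before changing the dose, count by amplified in situ hybridisation for eGFP mRNA, which doesn't need the protein to build up. Reserve alternate RNase-free cryosections from the outset. Define positives as neurons above the mean plus two standard deviations of sections given a negative-control probe, and score about 300 per mouse. Give Cre-negative mice the same injection to measure leak. If scarce protein is to blame, the probe should reveal more neurons than the antibody does on adjacent sections.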